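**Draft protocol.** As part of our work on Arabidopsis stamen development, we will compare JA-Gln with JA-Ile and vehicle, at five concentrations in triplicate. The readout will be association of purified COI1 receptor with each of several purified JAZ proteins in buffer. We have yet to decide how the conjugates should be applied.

**Comments.** A negative result with an added compound is ambiguous if something lies between it and its target. Gold-tagged antibodies can miss proteins in dense kidney matrix, probably through poor penetration. In sterile plants, even the active hormone JA-Ile essentially fails as a spray, probably because closed buds shelter the anthers, so a candidate's failure there says nothing.

That problem requires a barrier, and your proteins are free in solution. Ordinary pipetting brings them into contact with the conjugates.

1. Prepare matched dilutions of JA-Gln and JA-Ile.
2. Mix them directly into the reactions, keeping the solvent equal throughout.
3. Compare binding with vehicle and JA-Ile for each JAZ protein, as planned.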